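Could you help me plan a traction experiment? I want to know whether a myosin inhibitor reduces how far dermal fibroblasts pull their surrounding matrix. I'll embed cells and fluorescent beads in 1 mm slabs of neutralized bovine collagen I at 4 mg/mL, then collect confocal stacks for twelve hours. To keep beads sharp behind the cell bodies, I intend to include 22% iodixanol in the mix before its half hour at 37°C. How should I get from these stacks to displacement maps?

The usual approach is to put everything in one tube and warm it, but that will probably leave your beads floating in liquid. As little as 3% iodixanol keeps neutralized collagen I from setting in half an hour at 37°C. That is known for cell-free bovine collagen at your concentration in PBS, and you should assume it applies with cells too. Bead motion only reports pulling if the beads sit in a network. Don't count on longer warming. Your best bet is to change the order.

First, neutralize the collagen on ice at 1x salt, and add beads and cells in iodixanol-free medium. Cast your slabs, including spares, and give them 30–60 minutes at 37°C, until set.

Second, prepare isotonic medium with a refractive index of 1.37–1.375. Estimate the index as 1.335 + 0.0016 × percent iodixanol, starting at 22% w/v, and adjust it by refractometry.

Third, overlay a spare and exchange the overlay two or three times. Allow an estimated hour for a 1 mm slab to equilibrate.

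Fourth, because soaking might affect existing fibrils, confirm that this spare holds when tilted as well as an untreated one throughout twelve hours. Then check viability and spreading.

Once it passes, soak the experimental slabs and keep iodixanol in every imaging bath. Record inhibitor and vehicle groups, then relax the cells fully and take a reference stack. Correct drift using beads far from any cell, track the remaining beads against the reference, and compare displacements with each gel as a replicate.

If iodixanol had to be present during setting, light-driven crosslinking of norbornene-modified collagen with thiolated gelatin would work, but your cells would be pulling on mostly gelatin. Your question concerns native fibrils, so cast without iodixanol and start with the spare slabs.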